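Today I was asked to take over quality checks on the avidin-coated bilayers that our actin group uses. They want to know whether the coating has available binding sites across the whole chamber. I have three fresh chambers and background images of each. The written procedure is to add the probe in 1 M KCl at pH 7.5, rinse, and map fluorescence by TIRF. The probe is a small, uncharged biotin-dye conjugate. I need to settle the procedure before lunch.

Would that much salt hinder capture? It would if I were loading actin, since those large, negative filaments rely on avidin's positive charge to draw them to the pockets. My probe is small and uncharged, so it gets there by diffusion and has no electrostatic attraction to lose.

I will keep the 1 M buffer, incubate, rinse and image as written. One chamber will get free biotin beforehand as the usual specificity control. After correcting for background and uneven illumination, I can read the fluorescence as a map of available sites.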